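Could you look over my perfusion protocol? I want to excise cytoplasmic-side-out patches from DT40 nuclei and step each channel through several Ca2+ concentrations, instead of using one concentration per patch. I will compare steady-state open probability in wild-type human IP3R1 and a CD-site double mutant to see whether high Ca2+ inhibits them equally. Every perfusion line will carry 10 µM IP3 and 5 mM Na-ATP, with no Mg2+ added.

Every line carries 5 mM Na-ATP, which can make this mutant's weakened inhibition look normal in nuclear recordings, even with 10 µM IP3. Switching solutions on one patch leaves that problem in place.

Build your principal solution set around 100 µM Na-ATP and 1 µM IP3, still without Mg2+. Step from activating Ca2+ through the peak to far above 10 µM, calculating and measuring free Ca2+ for each reservoir. Repeat with a matching 5 mM set. Compare genotypes within each set, and judge inhibition by whether the mutant stays more active as wild type shuts down.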